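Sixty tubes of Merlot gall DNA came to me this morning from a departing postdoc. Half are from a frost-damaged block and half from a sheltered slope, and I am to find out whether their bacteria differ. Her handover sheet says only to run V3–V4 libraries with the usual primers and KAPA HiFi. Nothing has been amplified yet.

Chloroplast would swallow most of my reads. One mismatch to it at the reverse primer's 3′ tip should stop that, provided the tip survives. KAPA's proofreading will likely clip it, so I am specifying phosphorothioate between the two terminal bases now. Failing that, I will use non-proofreading Taq.

Unprotected tips can inexplicably work, and labs' outcomes vary, so I need a small sequencing comparison against the usual primers. Until it shows chloroplast virtually absent, I promise nothing. Afterwards, my working estimate is 30–90% bacteria, the balance being mainly mitochondria.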